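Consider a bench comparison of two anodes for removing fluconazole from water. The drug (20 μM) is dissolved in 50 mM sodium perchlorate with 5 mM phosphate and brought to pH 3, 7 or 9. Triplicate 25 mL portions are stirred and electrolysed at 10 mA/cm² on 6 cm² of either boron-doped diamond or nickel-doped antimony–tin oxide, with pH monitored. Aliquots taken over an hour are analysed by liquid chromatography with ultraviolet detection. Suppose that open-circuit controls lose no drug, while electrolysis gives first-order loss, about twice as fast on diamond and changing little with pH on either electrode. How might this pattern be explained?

Both anodes oxidise water to weakly bound hydroxyl radicals, which attack organic molecules close to the surface. Diamond holds these radicals especially weakly and reaches potentials that also favour direct electron transfer. Perchlorate is essentially inert, and fluconazole, whose protonated form has a pKa near 2, is mostly neutral from pH 3 to 9.

Could phosphate distort the pH comparison by scavenging radicals? Its rate constants with hydroxyl radical are roughly 10⁴–10⁵ M⁻¹ s⁻¹, against several times 10⁹ for the drug, so even in 250-fold excess it captures only around 1% as many radicals, or fewer. Any peroxodiphosphate formed is a sluggish oxidant, and the flat pH profile on both anodes, despite changing phosphate speciation, argues against an important buffer pathway.

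The pattern therefore fits oxidation at or near the anode, with the controls excluding adsorption and hydrolysis. Constant current and stirring give steady oxidant supply and transport, making loss of the dilute drug first order. Diamond is faster most likely because its surface oxidises the drug more efficiently, and pH matters little because the drug's form barely changes.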